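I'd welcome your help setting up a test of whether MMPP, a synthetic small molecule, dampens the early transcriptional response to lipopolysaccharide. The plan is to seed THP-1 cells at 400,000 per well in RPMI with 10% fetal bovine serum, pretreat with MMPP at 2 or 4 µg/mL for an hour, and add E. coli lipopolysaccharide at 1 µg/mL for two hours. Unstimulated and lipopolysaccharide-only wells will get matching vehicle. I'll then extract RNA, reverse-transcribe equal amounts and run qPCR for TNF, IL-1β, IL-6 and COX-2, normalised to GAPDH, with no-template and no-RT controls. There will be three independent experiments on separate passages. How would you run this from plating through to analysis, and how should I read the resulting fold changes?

If I imagine getting a false suppression despite clean controls, my first suspect is cell damage, which none of them measures. But exposure lasts only three hours, and equal RNA input plus GAPDH normalisation largely cancels simple cell loss. MMPP would have to injure much of the population quickly enough to blunt induction, which seems unlikely at a few µg/mL in 10% serum. Trypan blue counts at harvest, with steady RNA yields and GAPDH Cq values, would satisfy me.

My other thought is the baseline. Undifferentiated THP-1 cells should induce TNF and IL-1β clearly by two hours, along with COX-2, but IL-6 may be weak and undetectable at rest. That makes its fold induction unstable without undermining comparisons between stimulated wells, provided those amplify reliably.

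So I'd run it as planned. I'd seed healthy, log-phase cells at 400,000 in 1 mL per well of a 12-well plate, add MMPP or vehicle for an hour, keeping any DMSO equal and around 0.1% or less, and then add lipopolysaccharide without washing. MMPP-only wells are a useful extra. After two hours I'd pellet the suspended cells cold and combine their lysate with that of any attached cells. Then I'd extract with DNase treatment, reverse-transcribe equal amounts, perhaps 500 ng, and run qPCR with efficiency-checked primers.

For analysis, I'd subtract GAPDH Cq from each target Cq, confirm induction over unstimulated cells, and calculate 2^−ΔΔCq against lipopolysaccharide plus vehicle within each experiment. I'd test the ΔCq values with passage as a block. A fold change of 0.5 means half as much transcript as with lipopolysaccharide alone. Consistent reductions, especially if larger at 4 µg/mL, would mean that MMPP dampens the early mRNA response of those genes, leaving the mechanism and protein secretion as separate questions.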